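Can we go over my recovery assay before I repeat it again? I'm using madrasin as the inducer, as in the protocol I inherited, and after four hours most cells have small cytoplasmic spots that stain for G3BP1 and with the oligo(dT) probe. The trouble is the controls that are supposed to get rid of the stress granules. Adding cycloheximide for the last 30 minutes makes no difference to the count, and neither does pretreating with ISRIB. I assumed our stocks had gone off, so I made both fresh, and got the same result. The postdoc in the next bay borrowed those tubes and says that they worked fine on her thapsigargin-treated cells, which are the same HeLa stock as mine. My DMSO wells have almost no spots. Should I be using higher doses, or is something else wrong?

I wouldn't raise the doses. Your drugs work, but madrasin induces small G3BP1 and poly(A) puncta that resist both. They lack eIF3b, eIF4B and RPS6 and form without increased eIF2α phosphorylation, so call them "stress-like granules". Cycloheximide resistance suggests they aren't exchanging mRNA with polysomes.

To confirm this in your cells, run one comparison alongside thapsigargin (1 µM, one hour):

- Co-stain for eIF3b, eIF4B and RPS6. Their absence would support a different granule type.
- Add cycloheximide with the inducer, since 30 minutes might miss slowly dissolving granules.
- Check phospho-eIF2α and puromycin incorporation, because ISRIB resistance alone could just mean eIF2α independence.

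For the recovery assay itself, I'd switch to 0.5 mM arsenite for 45 minutes, then fix 0, 1, 2 and 3 hours after washout. Leave madrasin out entirely, since it disrupts splicing and transcription, and blocking either can suppress canonical granules, probably by depleting cytoplasmic mRNA. Keep thapsigargin as your ISRIB control, since strong arsenite stress can overwhelm ISRIB.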